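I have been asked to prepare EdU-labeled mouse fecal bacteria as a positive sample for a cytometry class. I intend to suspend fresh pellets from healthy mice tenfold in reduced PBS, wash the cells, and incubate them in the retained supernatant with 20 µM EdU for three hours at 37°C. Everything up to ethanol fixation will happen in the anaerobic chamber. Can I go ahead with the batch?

Oxygen is the usual fear with gut bacteria, but the chamber covers every live step.

I am less sure about expecting metabolic work from cells in what is mostly buffer. Without enough to live on, healthy cells can give a blank reading. I remember that retinal pigment cells raise their nitric oxide signal under red light when their buffer contains pyruvate, but not when fuel is left out, possibly because the response needs respiration. With supernatant as my only food source, my positive sample would look negative, and the class would blame its staining.

Diluted mouse fecal supernatant does give practically no EdU signal in three hours, probably because replication cannot proceed in it. I'll therefore make the medium half supernatant and half reduced BHI broth with hemin, which labels similarly to full broth. I'll click one aliquot against a no-EdU control before distributing the batch. The handout will say that bright cells show replication potential in this medium, and not replication inside the gut.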